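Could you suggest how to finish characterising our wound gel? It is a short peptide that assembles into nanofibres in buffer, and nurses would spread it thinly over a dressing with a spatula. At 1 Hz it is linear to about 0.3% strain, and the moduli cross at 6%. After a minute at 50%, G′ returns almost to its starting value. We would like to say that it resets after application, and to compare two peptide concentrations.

Your claim needs a much harsher challenge, because a spatula imposes strains well above 100%. A fibrillar gel can flow while keeping enough structure to reconnect, yet barely recover from several hundred percent. Support for this comes from only a few small-molecule gels, so check your peptide directly, treating both concentrations identically.

1. Measure the undisturbed modulus, G′₀, at 0.05% and 1 Hz.
2. Raise the breaking strain from 100% to 700% in increments of 100%. Hold each for 3 minutes, followed by 30 minutes at 0.05%. This is the essential change.
3. Express every result as 100 × recovered G′ / G′₀, keeping the initial denominator.
4. Separate amplitude from accumulated damage by loading new samples for 100%, 700% and the strain that left about half the modulus. Give each three cycles of 10 minutes of breaking and 50 minutes of resting. Extend all rests if G′ is still climbing.
5. Watch for ejected gel, and confirm weak recovery at another gap, since slip can imitate damage.

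Publish mild and severe values with their strains and durations, and base the application claim on the severe ones.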